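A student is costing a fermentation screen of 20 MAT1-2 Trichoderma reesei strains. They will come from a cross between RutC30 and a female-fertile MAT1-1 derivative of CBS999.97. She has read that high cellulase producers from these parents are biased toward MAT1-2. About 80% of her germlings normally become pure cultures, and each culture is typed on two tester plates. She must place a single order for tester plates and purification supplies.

**1. Which frequency should determine the order?**

She needs the MAT1-2 frequency among all viable progeny, roughly a quarter for these parents. A mutagenized, rearranged parent need not give 1:1 among survivors, even with random picking. The bias among high producers is enrichment over that low baseline and does not imply a majority.

**2. How much should she order?**

Find the smallest n satisfying np − 1.645√(np(1−p)) ≥ 20 − 0.5. A planning value of p = 0.27 requires 100 cultures for about 95% assurance. Since she can order only once, she should use a lower limit of 0.22, giving 123. That means 246 tester plates and purification supplies for 123/0.8, or 154, germlings. Costing for 40 cultures would fill only about 11 of her 20 fermentation slots.

**3. Can she reuse this budget with another partner strain?**

She cannot rely on it, because the estimate rests on one parental pair. She should type 50–100 unselected progeny of the new cross, picking every germling on each plate, and recalculate from that fraction.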